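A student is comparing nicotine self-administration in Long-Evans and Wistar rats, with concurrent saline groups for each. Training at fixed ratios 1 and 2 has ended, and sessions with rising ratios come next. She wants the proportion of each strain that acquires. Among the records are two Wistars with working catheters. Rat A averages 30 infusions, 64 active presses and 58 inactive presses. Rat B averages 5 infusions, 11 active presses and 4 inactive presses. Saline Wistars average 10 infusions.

**1. How should she decide whether intake is substantial?**

She compares each three-session average with the upper 95% confidence limit from same-strain saline rats on those days: mean + t × SD/√n, for n controls and n − 1 degrees of freedom. Supposing SD = 4 and n = 9, the limit is 10 + 2.306 × 4/3, or about 13. A fixed number would ignore drug-free responding in her boxes.

**2. Which rat continues?**

Rat A continues, despite missing the 2:1 lever criterion. Indiscriminate pressing may pay well enough until prices rise. If it reaches 2:1 within a predetermined escalation window, it is a late acquirer and its demand data are included, with no second intake test. Rat B takes too little and is a non-acquirer.

**3. Why not simply discard both?**

If rats like A are commoner in one strain, discarding them overstates the acquisition difference. Because the evidence is sparse, she should present early and final classifications together and check how many saline animals would also qualify.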